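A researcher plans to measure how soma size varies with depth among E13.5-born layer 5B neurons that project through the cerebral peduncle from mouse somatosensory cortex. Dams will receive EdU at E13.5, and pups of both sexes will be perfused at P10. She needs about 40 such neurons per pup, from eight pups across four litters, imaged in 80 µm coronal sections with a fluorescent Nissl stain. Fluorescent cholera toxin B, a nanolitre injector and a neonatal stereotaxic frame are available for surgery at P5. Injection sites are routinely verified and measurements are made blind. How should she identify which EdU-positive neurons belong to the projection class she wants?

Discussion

EdU supplies a birthdate, while Nissl staining supplies laminar position and a soma outline. Neither identifies an axon's destination, because layer 5B also contains neurons projecting within the telencephalon. Choosing large cells would build the answer into a study of size. Retrograde labelling avoids that circularity, provided a P5 injection still marks the right population at P10.

The first question is whether the axons are there to be labelled. Subcerebral axons pass through the peduncle around birth, so by P5 even late arrivals should be accessible. Postnatal pruning could complicate a spinal injection, since some neurons withdraw their spinal branches. It matters little here, because those neurons retain the parent axon running through the peduncle to brainstem targets.

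Next comes the tracer's persistence. Five days is ample for transport over this distance and comfortably within the useful life of fluorescent cholera toxin B. The signal becomes granular as it collects in vesicles, which would make it a poor guide to cell boundaries, but the Nissl channel provides those. A small injection into the tract should label enough axons without the extensive injury that could shrink somata, and routine site verification will catch misses or spread.

Finally, EdU is diluted in progenitors that keep dividing, but neurons that leave the cycle after the pulse retain it through P10. Ordinary scoring of strongly labelled nuclei therefore identifies the intended cohort. E13.5 falls within layer 5 production, so finding 40 double-labelled cells across several sections per pup is realistic, and 80 µm sections contain plenty of whole somata.

She should inject fluorescent cholera toxin B into the cerebral peduncle at P5, on the same side as the cortex to be analysed, and perfuse at P10. The cells to measure are layer 5B neurons with an EdU-positive nucleus and tracer in the surrounding cytoplasm, with size taken from the Nissl outline. I am confident that this standard approach serves her purpose without additions.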